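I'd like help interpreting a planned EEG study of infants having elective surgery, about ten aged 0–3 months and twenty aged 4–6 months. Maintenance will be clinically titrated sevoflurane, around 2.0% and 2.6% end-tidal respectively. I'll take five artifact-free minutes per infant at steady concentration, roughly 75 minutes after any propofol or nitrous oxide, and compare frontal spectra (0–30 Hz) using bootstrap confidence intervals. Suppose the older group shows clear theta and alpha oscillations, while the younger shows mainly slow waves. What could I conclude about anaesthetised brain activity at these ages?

I start from what scalp EEG detects, which is synchronized cortical synaptic current. Frontal alpha under sevoflurane is thought to require thalamocortical circuits that can sustain that rhythm.

Could dose explain the contrast? If age made no difference, 2.0% would have to be too little to generate rhythms that are clear at 2.6%. These are roughly 0.6 and 0.8–1.0 MAC, and brains capable of anaesthetic alpha generally show it across that range. I would then expect peaks in both groups, differing somewhat in strength and frequency. Near absence in one group is too large a change for this gap to explain comfortably.

Could something else create or hide the peaks? Nitrous oxide is long gone after 75 minutes, and residual propofol should contribute little. Skull and fontanelle differences alter amplitude broadly, but would hardly erase theta and alpha peaks while sparing slow waves.

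I would conclude that, under clinically titrated sevoflurane, activity is predominantly slow at 0–3 months, with theta and alpha oscillations emerging by about 4–6 months, most likely through brain maturation. Comparing infants at overlapping concentrations would strengthen that reading. Thalamocortical development is a plausible mechanism that spectra alone cannot establish, and absent alpha does not imply that the younger infants are inadequately anaesthetised.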